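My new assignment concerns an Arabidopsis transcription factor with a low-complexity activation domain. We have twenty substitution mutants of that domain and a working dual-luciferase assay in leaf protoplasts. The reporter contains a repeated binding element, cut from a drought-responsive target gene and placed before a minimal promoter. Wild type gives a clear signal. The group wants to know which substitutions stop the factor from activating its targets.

A good wild-type signal does not tell me how a weakened domain will behave. An EWS/FLI mutant can barely activate an isolated repeat yet work fully on the native promoter, with partial activity on endogenous genes. Whether plant factors do this is unknown, so I will check directly.

The essential addition is a second reporter carrying the target's own promoter, with its repeat and start site. All twenty mutants go on both designs, because retesting only the hits would lose the ones I am worried about. I will include wild type, empty vector, a domain deletion and repeat-free versions of both reporters, and confirm comparable protein levels.

For each reporter, F is firefly/Renilla divided by the empty-vector ratio, and relative activity is (F_mutant − 1)/(F_wild-type − 1). Variation among deletion replicates sets the inactive range. Without averaging, I will call mutants active on both, context-dependent, or inactive in these assays.

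The native promoter may flatter a mutant, so I will put representatives of every class into plants lacking the factor and measure many targets.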